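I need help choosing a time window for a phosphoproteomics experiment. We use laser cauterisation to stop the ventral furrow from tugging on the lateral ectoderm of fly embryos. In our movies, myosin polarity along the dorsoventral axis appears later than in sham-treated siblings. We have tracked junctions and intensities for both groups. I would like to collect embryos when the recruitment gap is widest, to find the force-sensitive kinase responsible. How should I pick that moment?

First establish whether there is a recruitment gap. In sham embryos, the tug can rotate myosin-rich junctions towards your scoring axis. Cauterised embryos could carry equally strong polarity at a slant, and your chosen window would then mark only the greatest difference in alignment.

1. Put all movies on a clock starting at extension onset. Validate it against something cauterisation leaves alone, such as the first lateral ectoderm divisions if these are unaffected.
2. Graph cell elongation, cell orientation and junction orientation. Distrust the axis score wherever the groups separate.
3. For each cell at each time, fit mean junction intensities to I(θ) = m + a·cos2θ + b·sin2θ, with θ = 0 along the anteroposterior axis.
4. Convert each fit to an amplitude, A = √(a² + b²), and only then average. This is the crucial step, since averaged coefficients would still depend on how well the cells line up.
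5. Shuffle intensities among each cell's junctions and refit. This shows how much amplitude noise alone produces in each group.
6. Compare A, dA/dt and mean junctional density, with matched reporter dosage and imaging. Base confidence intervals on embryos.
7. Calculate the slant from the dorsoventral axis, δ = ½·atan2(−b, −a). Plot |δ| and A·cos2δ. A delay seen only after projection implicates alignment.
8. On junctions parallel to the tug, compare rates of length and intensity change. Stretch-driven enrichment predicts faster density gain than in unstretched junctions of the same stage. Equal density suggests compensation for dilution.

Collect embryos where A or dA/dt clearly diverges. If neither does, postpone the phosphoproteomics and ask whether the largest effect your intervals allow would justify it. Other groups have reached differing conclusions about force-dependent recruitment, so let this check on your own movies decide.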